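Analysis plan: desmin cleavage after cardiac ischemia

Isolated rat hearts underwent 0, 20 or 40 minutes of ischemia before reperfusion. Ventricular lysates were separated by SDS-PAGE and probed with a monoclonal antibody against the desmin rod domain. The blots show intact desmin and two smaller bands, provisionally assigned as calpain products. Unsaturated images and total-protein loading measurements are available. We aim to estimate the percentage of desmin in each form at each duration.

Each form will be calibrated separately, because fragments sharing an epitope can give very different signals per molecule. Neither unsaturated imaging nor loading normalization corrects this. Evidence for the effect is qualitative and limited to one protein, so we will measure it for desmin.

Purified desmin will be digested with 0.01–10 U/ml calpain in tenfold steps, and products identified by mass spectrometry. Matched dilutions will be Coomassie-stained and blotted within both linear ranges. Each form's approximate response factor will be r = W/(C/M), where W is blot intensity, C is stain intensity and M is sequence-calculated mass. Digest spiked into already denatured heart lysate will test these factors and establish detection limits.

Experimental intensities I will be reported as 100 × (I/r)/Σ(I/r), covering only the tracked forms, provided this calculation reproduces a separate digest's stain-based composition. If factors agree within error, raw fractions will stand. Barely detectable fragments will require another antibody. Should calibration fail, we will compare each band only with itself across durations and treat missing bands as inconclusive.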